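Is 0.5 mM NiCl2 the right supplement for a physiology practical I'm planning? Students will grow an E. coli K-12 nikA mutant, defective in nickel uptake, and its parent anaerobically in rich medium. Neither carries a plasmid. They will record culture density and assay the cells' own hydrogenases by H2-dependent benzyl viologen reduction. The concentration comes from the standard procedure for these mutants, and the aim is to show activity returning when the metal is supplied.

Yes, use 0.5 mM. That dose restores the native hydrogenase activity of E. coli mutants defective in nickel uptake.

Borrowing a nickel concentration becomes risky when you produce a foreign [NiFe]-hydrogenase with its maturation proteins in BL21. For Cupriavidus necator soluble hydrogenase in M9 autoinduction, 1 µM is sufficient, and 25–100 µM does no good or reduces activity. Its IPTG-induced regulatory hydrogenase, on thinner evidence, benefits up to 100 µM. Results in that work vary from lab to lab for unknown reasons, so anyone doing it should compare doses from 0 to 500 µM, including 1 µM.

Your students will be measuring E. coli's own enzymes in a strain whose high-affinity importer is broken. A high outside concentration lets nickel in by other routes, and your procedure was written for exactly that purpose.

Run the practical in the ordinary way:

1. Prepare the medium specified in your procedure, with and without 0.5 mM NiCl2.
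2. Inoculate replicate cultures of mutant and parent into both versions. The unsupplemented mutant shows the defect, and the parent shows normal activity.
3. Grow all cultures anaerobically under identical conditions, harvest at the same growth stage and record optical density.
4. Wash the cells and prepare every sample the same way, limiting exposure to air.
5. Follow benzyl viologen reduction in anaerobic, hydrogen-saturated buffer. Include a control without hydrogen and subtract its rate.
6. Divide each rate by the amount of protein assayed, and compare the supplemented mutant with the unsupplemented mutant and the parent.

Expect little activity from the mutant alone and a clear recovery with nickel. Those controls also check that the rescue works in your hands, so there is no need to add a concentration series. Keep 0.5 mM in the class handout.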